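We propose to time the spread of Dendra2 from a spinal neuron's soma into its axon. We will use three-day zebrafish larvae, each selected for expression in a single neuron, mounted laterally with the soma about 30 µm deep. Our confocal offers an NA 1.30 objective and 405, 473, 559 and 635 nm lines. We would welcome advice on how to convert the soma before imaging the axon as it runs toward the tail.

Aiming at a cell buried in tissue raises a familiar question, because light reacts with suitable molecules all through its entry and exit cones. Where Dendra2 labeling is dense, 405 nm light therefore marks overlying and underlying cells, and single-cell work calls for primed conversion with paired blue and red beams.

Those extra cells must contain the protein, however. Your larvae have one expressing neuron each, and the surrounding tissue has nothing to convert. These are conditions in which ordinary violet conversion works well. Draw a small region inside the soma, apply short, low-power 405 nm scans until it is clearly red, and begin the axonal time series at 559 nm.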